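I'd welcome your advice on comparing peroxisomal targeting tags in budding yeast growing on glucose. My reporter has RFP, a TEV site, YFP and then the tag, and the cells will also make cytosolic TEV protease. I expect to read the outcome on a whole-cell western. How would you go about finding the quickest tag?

The natural move is to pick the least-cleaved lane, yet fast and slow tags can look alike there while differing plainly under the microscope. That likeness comes from just one reporter, without densitometry, and nobody knows its cause.

Titrate the protease and measure peroxisomal over cytosolic RFP brightness by confocal microscopy. Only RFP imported before cutting gets inside. Then confirm without protease, using tagged VioE with cytosolic VioA and VioB, where better import means less green pigment. Unless your western distinguishes known fast and slow tags, choose the tag with the highest RFP ratio.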